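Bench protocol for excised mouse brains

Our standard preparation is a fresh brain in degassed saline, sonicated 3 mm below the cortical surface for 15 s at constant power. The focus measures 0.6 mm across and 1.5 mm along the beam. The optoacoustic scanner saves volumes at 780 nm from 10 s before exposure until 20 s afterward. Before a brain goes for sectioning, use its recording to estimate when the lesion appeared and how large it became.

Each voxel's signal arises as the product of the Grüneisen parameter, optical absorption and local fluence. Heat increases the Grüneisen parameter, so intact tissue brightens toward a plateau. Coagulation increases scattering, which probably reduces the light reaching the core. The focus therefore peaks and dims while still being heated. A map of greatest gain may highlight the surviving rim, and waiting for a steeper rise may miss the lesion altogether.

1. Compute (S − B)/B, where S is the voxel's signal and B its median before exposure. This evens out starting brightness.
2. Reject voxels that decline from the first heated frames, since limited viewing angles probably produced them. Retain those that climb before declining, because they carry the evidence of damage.
3. Assign each voxel a distance from the focus, r = √(x² + y² + (z/2.5)²), with z along the beam. The factor 2.5 is our axial width divided by our lateral width. Average in 0.25 mm shells, widening toward 0.5 mm if noise demands it.
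4. Log the moment the central shell turns downward. This is the probable onset, although such timing has not been independently validated.
5. Fit A(1 − exp(−t/τ)) to each shell over the 15 s exposure alone, because later cooling would mimic damage. **Score a shell as lesioned when its rise is interrupted and R² is below 0.95.** Require a rise above noise, since flat traces also fit badly.
6. If adapting this protocol to live animals whose motion disturbs the traces, substitute a minimum derivative below −5% per second. Support for this value is slight.
7. Report V = (4/3)π × 2.5 × r³ at the inner and outer radii of the last lesioned shell. The true edge may lie a shell farther out.
8. Confirm that an unexposed region remains flat, and adjust the thresholds against your sections. Other labs have had mixed outcomes, so the pattern needs checking here.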